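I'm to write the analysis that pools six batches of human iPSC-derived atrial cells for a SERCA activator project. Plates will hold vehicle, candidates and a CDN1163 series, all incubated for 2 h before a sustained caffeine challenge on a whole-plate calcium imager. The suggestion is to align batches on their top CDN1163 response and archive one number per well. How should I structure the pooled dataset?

Aligning on a treated control assumes that it means the same thing in each batch. If it acts on two processes, and batches differ in either, the correction can introduce variation of its own. Keeping just one number would prevent me from ever separating them.

The two processes here would be filling the store and clearing the cytosol. I know that in HL-1 cells a 2 h CDN1163 treatment gives higher peaks together with half-decays that grow with dose from about 3 s to 50 s, though other activators give 3–5 s. An effect on the Na⁺/Ca²⁺ exchanger is plausible but unconfirmed. I don't know whether our cells do this. If they do, and it lifts the peak, candidates would look poorest in the most affected batches, and I'd wrongly call them irreproducible.

I'll anchor on vehicle instead of treating CDN1163 as 100%. Each row will hold batch, plate, dose, amplitude as a percentage of same-plate vehicle, and half-decay, with the raw trace retained. Traces that never fall halfway get a lower bound. Before fixing the acquisition settings, I'll request a three-minute pilot of top-dose CDN1163 and vehicle, sampled at least every 2 s. The script will initially flag half-decays over twice vehicle, pending a look at replicate spread, and pool only unflagged doses for ranking.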